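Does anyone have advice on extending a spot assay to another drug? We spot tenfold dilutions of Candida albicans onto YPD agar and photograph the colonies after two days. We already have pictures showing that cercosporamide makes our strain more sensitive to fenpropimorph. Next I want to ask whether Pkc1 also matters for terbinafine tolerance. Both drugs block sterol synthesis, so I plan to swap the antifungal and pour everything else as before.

Swap the inhibitor too, and use staurosporine. Success with one sterol drug does not establish compatibility with another. Cercosporamide can fail with terbinafine and reportedly rescues hypersensitive mutants from it, so healthy spots could wrongly clear Pkc1.

Find a staurosporine dose that barely affects growth on your agar, then pour solvent, inhibitor, terbinafine and combination plates. The supporting evidence is slim, so check compatibility in your medium: better growth on the combination than on terbinafine alone indicates antagonism. Much weaker spots suggest Pkc1 involvement, although this broad kinase inhibitor cannot prove it.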